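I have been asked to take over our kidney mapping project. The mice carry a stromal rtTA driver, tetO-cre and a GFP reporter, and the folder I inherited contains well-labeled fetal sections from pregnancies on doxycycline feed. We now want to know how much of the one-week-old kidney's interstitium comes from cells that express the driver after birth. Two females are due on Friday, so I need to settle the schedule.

I cannot assume the feed will keep working after delivery. The drug would have to travel through milk, probably in amounts too small, and I could underestimate the contribution. I will inject each newborn intraperitoneally with 100 mg/kg doxycycline at P0, then leave the mother on 625 mg/kg feed until harvest.

Support for this is thin and comes from lung, so feed might suffice for my driver. I will give the second litter feed only and compare the fraction of driver-expressing cells that turn green, with undosed pups of matching genotype for background.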